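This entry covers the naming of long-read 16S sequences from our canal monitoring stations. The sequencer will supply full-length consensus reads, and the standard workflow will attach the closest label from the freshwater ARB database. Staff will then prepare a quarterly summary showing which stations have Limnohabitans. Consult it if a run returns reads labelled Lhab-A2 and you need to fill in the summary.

One curated label can cover different genera: in one freshwater ARB version, Lhab-A2 includes LimD, within Limnohabitans, and GKS16, related to Polaromonas.

1. Record these reads as Comamonadaceae, tribe Lhab-A2, because even perfect full-length matches inherit the mixed label.
2. Where genus matters, a workable option is realigning reads and references together with named Limnohabitans, Polaromonas, Rhodoferax and Curvibacter, since trees cannot show affinity to omitted genera.
3. Check one bootstrapped tree to see which lineage each read joins. Weak support decides nothing, so count only well-supported LimD reads as Limnohabitans.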